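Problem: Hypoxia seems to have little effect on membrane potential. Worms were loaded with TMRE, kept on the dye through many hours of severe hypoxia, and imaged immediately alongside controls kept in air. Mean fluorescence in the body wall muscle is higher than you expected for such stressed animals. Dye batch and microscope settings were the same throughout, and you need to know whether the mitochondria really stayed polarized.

Look for bright puncta within the mitochondria. Hypoxia produces mitochondrial protein aggregates, even in wild-type worms, and TMRE stains them. Averaging them in can hide depolarization. In individual in-focus slices, mask the mitochondria, including dim ones. Detect compact bright spots with identical settings in both groups, enlarge them by about one optical resolution width, and remove them from the mask. Report each worm's median remaining intensity, background-subtracted and relative to same-day normoxic controls. Count the puncta separately. The size of the bias is unmeasured, so compare results with and without exclusion.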